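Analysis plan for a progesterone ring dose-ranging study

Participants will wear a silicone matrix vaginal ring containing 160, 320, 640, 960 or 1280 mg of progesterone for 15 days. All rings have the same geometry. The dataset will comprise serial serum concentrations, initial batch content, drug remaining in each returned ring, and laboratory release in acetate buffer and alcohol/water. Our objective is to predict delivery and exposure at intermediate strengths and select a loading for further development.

These data arise from two different processes. In alcohol/water, drug dissolves freely, so release reflects the matrix and rises with loading. During wear, drug enters less than a millilitre of fluid, which may saturate despite continuous absorption. Release then depends on removal and levels off. Scaling from sink results could overstate delivery severalfold well above that threshold.

1. We will screen for a ceiling. Overlapping buffer curves will count only as a warning, since closed vessels can saturate independently. Confirmation will require similar losses from at least two worn loadings, well below sink release, with most drug retained. Loss is initial minus residual content.
2. We will model each sink profile as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where A is the fast pool and B = loading − P0 − A. Samples at 1, 4 and 8 hours will identify the burst, P0.
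3. We will calibrate every loading separately, which is essential because a common factor cannot generate a plateau. Amounts will stay fixed, both rates will be divided by (1 + γ), and γ will be solved to match mean day-15 loss.
4. We will regress γ on loading, initially with a quadratic. Interpolated values will be applied to candidate rings' sink curves only between 160 and 1280 mg.
5. We will fit serum concentrations and individual losses simultaneously in a population pharmacokinetic model driven by the slowed release rate. Burst and sustained release will have separate absorption rates, and γ will vary log-normally.
6. We will exclude 640 mg, refit and predict it, targeting errors within 10% for area under the curve and peak concentration. Both will be reported, because experience covers one product, saturation is inferred, and peaks are less dependable.

If a ceiling is confirmed, higher loadings will not be credited with greater delivery. Sink testing will remain our means of discriminating batches.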